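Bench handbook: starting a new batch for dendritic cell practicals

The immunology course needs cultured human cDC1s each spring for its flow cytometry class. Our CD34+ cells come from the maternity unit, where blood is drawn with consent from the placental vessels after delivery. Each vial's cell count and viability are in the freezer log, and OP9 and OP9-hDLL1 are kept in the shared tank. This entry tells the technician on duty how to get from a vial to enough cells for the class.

Most people would begin with cytokine expansion followed by OP9/OP9-hDLL1, and here that is correct.

1. Confirm the source, because placental blood is cord blood. Only non-mobilized adult samples would prompt us to consider direct seeding on irradiated human marrow mesenchymal stroma with OP9-hDLL1 (3:1), since they can grow badly otherwise.
2. Expand as usual, because cord progenitors multiply readily without feeders.
3. Transfer to OP9/OP9-hDLL1, which delivers the Notch signal for differentiation.
4. Count XCR1+CLEC9A+ cells in a rehearsal batch, because findings on culture conditions vary between labs and need local checking.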